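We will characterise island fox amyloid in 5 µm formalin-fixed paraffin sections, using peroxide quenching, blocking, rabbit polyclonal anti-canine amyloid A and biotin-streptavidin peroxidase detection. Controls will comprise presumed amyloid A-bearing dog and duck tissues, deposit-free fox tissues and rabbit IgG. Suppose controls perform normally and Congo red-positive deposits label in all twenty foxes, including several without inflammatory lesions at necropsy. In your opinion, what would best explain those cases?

Amyloid A forms from serum amyloid A, an acute-phase protein, so labelled deposits in foxes without inflammation raise the question of whether the typing is right. A polyclonal antibody could conceivably recognise the fibril conformation or an accessory component common to all amyloids. To explain these cases, however, that reactivity would have to give convincing staining in fixed sections, and the foxes would need a different amyloid that labels just as amyloid A does. Antibodies to amyloid A mainly recognise that protein's own sequence and are routinely used to distinguish it from other types. Foxes are also close relatives of dogs, making true cross-species recognition much more likely.

Endogenous biotin, particularly in kidney and liver, could bind streptavidin despite peroxide quenching. It would give mainly cytoplasmic staining, though, and would also appear in the rabbit IgG and deposit-free controls. Clean controls and labelling that follows the extracellular Congo red-positive deposits dismiss this explanation.

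The absence of lesions is itself weak evidence against amyloid A. Necropsy captures one moment, whereas deposits can persist long after an infection or injury has resolved, and serum amyloid A can rise without a conspicuous lesion. Inherited susceptibility can also lower the inflammatory burden needed for deposition, as in Shar-Pei dogs and Abyssinian cats.

These cases are best explained as genuine AA amyloidosis following earlier, intermittent or inapparent inflammation, plausibly helped by an inherited predisposition in a population with little genetic diversity. An aggregation-prone precursor or unusually high production could provide that predisposition, although staining cannot establish either. Mass spectrometry of the deposits, serum amyloid A gene sequencing and a review of clinical histories would be the useful next steps towards the cause.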